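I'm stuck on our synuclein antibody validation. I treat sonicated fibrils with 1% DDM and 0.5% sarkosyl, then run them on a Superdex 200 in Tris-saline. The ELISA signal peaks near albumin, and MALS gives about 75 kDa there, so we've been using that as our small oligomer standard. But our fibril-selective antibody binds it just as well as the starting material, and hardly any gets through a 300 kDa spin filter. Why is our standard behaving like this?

Your standard is most likely fibril fragments eluting with detergent micelles. DDM micelles are about 70 kDa and run near albumin, so MALS is probably measuring mixed micelles while the ELISA detects a trace of fibril. Fragments may stick to the column in detergent-free buffer, then come off as the detergent band passes. That would explain both the binding and the filter retention, so don't count this against your antibody. Prions can behave this way, though not consistently between labs, so test it for your synuclein.

Inject the detergent mix alone on a cleaned column. The same MALS peak means the 75 kDa belongs to the detergent. Then spin the load and a fresh fraction at 100,000 g for an hour and assay supernatants and pellets. Fibrils should largely pellet, whereas a 75 kDa oligomer won't. Confirm by negative stain EM. You can also rerun with both detergents in the running buffer, where a shift towards the void supports sticking.

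If the signal stays soluble, you may have detergent-bound synuclein that sticks to the filter or exposes the epitope. Put monomer in the same detergents through both the filter and ELISA to check.

For a replacement, make oligomers without detergent. Incubate lyophilised monomer at about 12 mg/mL in PBS for 20 to 24 hours at 37°C without shaking, ultracentrifuge, and separate from monomer by SEC. Expect a few percent yield and species of several hundred kDa. Check them by EM, then repeat the validation against monomer and fibrils at matched protein concentrations.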